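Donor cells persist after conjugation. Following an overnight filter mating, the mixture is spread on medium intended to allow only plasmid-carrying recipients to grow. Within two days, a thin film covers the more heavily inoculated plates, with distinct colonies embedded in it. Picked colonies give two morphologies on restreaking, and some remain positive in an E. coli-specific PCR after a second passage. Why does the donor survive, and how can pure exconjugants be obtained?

Most likely, the counterselection only inhibits the donor, and heavy plating overwhelms it. The donor already resists the plasmid's antibiotic, so it survives in the film, gets picked with real exconjugants and recovers on restreaking.

To separate the causes, plate donor alone on the same medium, both dense and diluted, with a recipient-only control alongside.

- A film only at high density indicates crowding or nutrient carryover. Wash the mating mixture twice in saline, plate tenfold dilutions, and try a four to six hour mating with less donor.
- Growth even when diluted means the donor is resistant or the plates are faulty. Make fresh plates and check its genotype. For example, S17-1 resists streptomycin and trimethoprim, and SM10 resists kanamycin.
- A few distinct colonies suggest spontaneous resistance, common with rifampicin or nalidixic acid. Change the counterselection or add a second one.
- No growth alone suggests that the recipient feeds or protects the donor. Plate more thinly and avoid relying on minimal medium alone.

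The most dependable fix is a diaminopimelate (DAP) auxotroph such as WM3064 or MFDpir, which lyses when it tries to grow without DAP. Supply 0.3 mM during donor growth and mating, then wash and select without it. If you can't change donors, use an antibiotic that the recipient naturally resists, or electroporate the plasmid instead.

Your existing colonies are probably recoverable. Suspend several separately in saline, vortex well and plate dilutions on fresh medium that passes the donor-only test, since this separates adhering cells better than streaking. Pick well-isolated colonies with the recipient's morphology and repeat once.

Before freezing, require positive PCRs for the recipient and plasmid and a negative E. coli PCR, including pure recipient as a control for primer cross-reaction. Finally, streak on nonselective LB at 37°C, with DAP if relevant, because suppressed donors can stay hidden on selective plates.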